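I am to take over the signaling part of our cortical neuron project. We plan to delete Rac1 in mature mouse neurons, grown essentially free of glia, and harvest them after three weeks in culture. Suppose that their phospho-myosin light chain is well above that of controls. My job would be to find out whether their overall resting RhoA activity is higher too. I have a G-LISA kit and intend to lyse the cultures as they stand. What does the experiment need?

Rac1 loss with high phospho-myosin reminds me of cultured mouse kidney collecting duct cells. In those, the knockout's RhoA activity looks normal in asynchronous lysates but exceeds the control's after G2 arrest with RO-3306. If I had a proliferating mutant with a similar division defect, I would collect G2 and G1/S fractions before dismissing RhoA.

My neurons, however, are postmitotic. They have no G2 population to overlook, and there are too few glia to supply one. Thymidine or a Cdk1 inhibitor would add drug exposure without enriching anything. Whatever is driving myosin here, untreated cultures are the right material.

The steps are the ordinary ones.

1. I will plate mutant and control neurons at equal density from at least three independent preparations, feed them on the same schedule, and confirm Rac1 loss in sister wells.

2. At harvest, I will rinse with cold buffer, lyse on ice and clarify promptly, since RhoA keeps hydrolyzing its GTP after lysis. I will reserve a little for a protein assay and snap-freeze the rest.

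3. I will bring all lysates to the same protein concentration and load replicate wells, with both genotypes on one plate beside a buffer blank and the kit's positive control.

4. I will blot matched samples for total RhoA and for phosphorylated and total myosin light chain, using phosphatase inhibitors.

5. After subtracting the blank and confirming that the signals are in the linear range, I will compare genotypes, counting each preparation as one replicate.

A higher signal will mean more active RhoA in the mutant cultures. Matching signals will mean no detectable change in overall resting activity, which also answers my question. I will run the G-LISA on unsynchronized neurons as planned.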